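A tissue engineer would naturally assume that two lengthwise halves of a pig gut scaffold make a matched pair. But smooth and wrinkled regions lie side by side, and vessel cells survive better on the smooth, for unknown reasons. Give each half its own detergent, and the regional difference can reverse the ranking.

My other reading concerned replication origins, where DNA copying starts. Their strength is often read at one point on a peak of new DNA. A deletion pulls that point nearer the summit, and the origin looks stronger. In both cases, the thing sampled changes along with the thing being tested.

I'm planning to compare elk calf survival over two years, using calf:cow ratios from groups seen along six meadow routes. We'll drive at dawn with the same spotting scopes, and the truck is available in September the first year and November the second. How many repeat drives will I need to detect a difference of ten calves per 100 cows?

Before counting replicates, I notice that year and month change together, so each year could show me a different subset, and repetition would only make that bias more precise. Year is my detergent, and the elk using the meadows are my tissue region, or my point on the peak. If mothers become easier to find, a worse second year could look unchanged.

Caribou ratios can increase over autumn even as calves die, possibly because cows with calves are slower to join conspicuous groups. For elk that is only a suspicion, but I can't call November conservative. I'll try to match months. Failing that, I'll fit historical elk ratios against day and year, with a random intercept for herd, checking that day and year are separable. I'll adjust to one reference day at both confidence limits of the slope. If that range alone spans ten calves, I need different dates before I need more drives.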